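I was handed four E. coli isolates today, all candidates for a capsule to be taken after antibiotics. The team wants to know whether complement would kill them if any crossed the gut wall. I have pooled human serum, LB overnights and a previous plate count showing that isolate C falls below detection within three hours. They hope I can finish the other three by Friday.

That count only tells me about C grown in LB. A strain killed after LB can multiply in serum after glucose minimal medium, and the shift varies by strain, so all four need testing.

I will wash the starters and dilute them 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂, omitting iron, yeast extract and casamino acids. Sensitive and resistant controls get both media too. After 16–24 hours at 37°C, with growth phases matched, I will wash twice and adjust to 10⁶ CFU/mL in PBS with calcium and magnesium. One part cells goes promptly into nine parts normal or heat-inactivated serum.

Counts at zero, one and three hours give F = CFU(t)/CFU(0), where anything above one means growth. I will repeat on separate days and judge each isolate by its highest survival in normal serum.

Gut-derived cells seem to resemble minimal-medium cultures, though the evidence is thin. I should request feces from mice colonized with our favorite alone and test those bacteria uncultured. Friday's answer will be provisional.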